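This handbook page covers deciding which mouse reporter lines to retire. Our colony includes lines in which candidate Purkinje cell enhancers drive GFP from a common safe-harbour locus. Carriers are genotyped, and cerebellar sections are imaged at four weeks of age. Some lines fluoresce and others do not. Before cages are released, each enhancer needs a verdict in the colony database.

Missing or altered Purkinje cells can make a working enhancer look silent, even with correct targeting and fluorescent sister lines.

1. Co-stain each dark line for calbindin and GFP, because calbindin reveals the cells independently of the transgene.
2. Compare the Purkinje layer with age-matched positive sections, which define normal staining.
3. Record "no detectable activity at four weeks" only if calbindin is normal and GFP absent, since the cells are then accounted for.
4. Record "inconclusive" if both are missing, and keep the line, because possible cell loss needs investigating.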